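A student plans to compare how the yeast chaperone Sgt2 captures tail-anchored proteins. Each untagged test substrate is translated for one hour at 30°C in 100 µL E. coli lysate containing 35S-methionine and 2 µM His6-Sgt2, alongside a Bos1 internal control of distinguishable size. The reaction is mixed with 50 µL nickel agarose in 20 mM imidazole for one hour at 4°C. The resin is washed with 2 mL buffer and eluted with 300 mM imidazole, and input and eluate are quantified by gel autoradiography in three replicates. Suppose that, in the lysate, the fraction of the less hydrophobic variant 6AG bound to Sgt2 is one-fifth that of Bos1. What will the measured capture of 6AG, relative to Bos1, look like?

Dividing each eluate band by its input corrects for translation yield and methionine content, and Bos1 in the same tube corrects for resin recovery. Nonspecific retention could inflate the weak 6AG signal, but only if it approached a fifth of Bos1 capture. That is unlikely here: the substrates are untagged, 20 mM imidazole suppresses weak nickel binding, and forty bed volumes of wash remove nearly all trapped lysate. Imidazole elution also favours His6-Sgt2 and its cargo over material stuck to the beads, and the less hydrophobic 6AG should be no stickier than Bos1. Measured capture of 6AG should therefore be about 0.2 relative to Bos1, or roughly fivefold lower.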